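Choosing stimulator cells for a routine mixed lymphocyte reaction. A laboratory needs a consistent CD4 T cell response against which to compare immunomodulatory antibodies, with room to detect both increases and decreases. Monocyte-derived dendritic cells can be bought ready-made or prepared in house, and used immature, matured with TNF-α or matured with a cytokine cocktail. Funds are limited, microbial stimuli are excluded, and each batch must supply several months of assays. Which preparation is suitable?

TNF-α-matured cells, prepared in house and frozen as one batch, are suitable because their intermediate potency leaves room for both enhancement and inhibition.

Culture buffy coat monocytes with GM-CSF and IL-4 (50 ng/mL each) for five days. Wash thoroughly to remove IL-4, which can weaken TNF-α maturation and the resulting T cell response. Replate with only GM-CSF and TNF-α (20 ng/mL) for 48 hours, and freeze single-use aliquots. Bank allogeneic CD4 cells too, since donor pairing drives much of the variability. Titrate thawed DCs from 1:5 to 1:100 against 10⁵ T cells for five days, and choose a half-maximal ratio, confirming the window with anti-PD-1 and CTLA-4-Ig.

The alternatives suit narrower needs:

- Immature cells favour detecting enhancement but leave little signal to inhibit.
- Cocktail-matured cells help if responses remain weak or inhibition is the priority.
- Purchased cells justify their cost when blood access or labour is limiting.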